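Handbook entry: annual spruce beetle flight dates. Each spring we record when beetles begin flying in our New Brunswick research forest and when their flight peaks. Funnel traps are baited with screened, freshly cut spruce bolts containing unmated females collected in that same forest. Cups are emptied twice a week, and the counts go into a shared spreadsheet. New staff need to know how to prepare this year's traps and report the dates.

The attractant here comes from live females of the population being sampled. Bait choice needs investigation when a synthetic recipe may differ from local emissions. For this province's spruce beetles, MCOL, seudenol and spruce terpenes without frontalin can outcatch the standard Atlantic lure severalfold. Users of synthetic bait should therefore build candidates from local profiles and test omitting the classic component. Our females already supply the local signal, so follow the normal routine.

1. Set traps at the permanent stations before flight is expected, so that early empty cups bracket its onset.
2. Put equal numbers of females in each bolt and look for fresh boring dust, because pheromone release accompanies tunnelling.
3. Keep screens intact and replace bolts on schedule, since mating and ageing reduce attraction.
4. Identify every Dendroctonus specimen, because eastern larch beetles could distort the dates.
5. Divide counts by working trap-days, so that uneven intervals do not create false peaks.
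6. Report the first interval with spruce beetles and the interval with the highest daily catch.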